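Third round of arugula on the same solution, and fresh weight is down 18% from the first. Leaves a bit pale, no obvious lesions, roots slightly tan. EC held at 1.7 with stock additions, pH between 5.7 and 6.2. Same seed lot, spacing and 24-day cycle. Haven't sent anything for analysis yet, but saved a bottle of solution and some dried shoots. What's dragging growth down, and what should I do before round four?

My best bet is that the solution has drifted out of balance. Calcium, sulfate, sodium and chloride can build up and hold EC at 1.7, so you add too little stock to replace what the plants remove. I'd start round four on fresh solution in a cleaned system, which helps with all three plausible causes:

1. Nutrient depletion is likeliest, especially of nitrogen, potassium, iron or manganese. General paling that starts on older leaves suggests nitrogen, while yellowing between the veins of young leaves suggests iron or manganese. Aim for roughly 150 mg/L N, 200 K, 2 Fe and 0.5 Mn, and replace the solution each crop.

2. Mild root disease or low oxygen comes next. Firm tan roots may just be stained, but soft tips or an outer layer that slips off suggest Pythium. Scrub the system, disinfect with about 200 mg/L free chlorine for 30 minutes, and rinse thoroughly, keeping bleach away from acids and fertilizer. Then hold the solution at 18 to 22 °C with dissolved oxygen above 6 mg/L.

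3. Root exudates and decay products may be inhibiting growth. Changing the solution removes them, and activated carbon can help if you must reuse it, though it may also strip chelated micronutrients.

Send off the saved solution and shoots now, along with fresh feed and source water. Ask for a full nutrient panel including nitrogen, sodium and chloride. An element that is low in both the old solution and the shoots is your prime suspect. A nitrate strip on a diluted sample gives you a first clue today.

Before draining, keep enough old solution for a two-week seedling test, with three aerated jars each of fresh, old, and old with nitrate, potassium and micronutrients restored. If supplementing rescues growth, it's nutrition. If only fresh solution works, suspect salt buildup, pathogens or organics.

Should round four still lag, send live roots to a diagnostic lab and compare light and temperature with round one, since seasonal change alone can cost 18%.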